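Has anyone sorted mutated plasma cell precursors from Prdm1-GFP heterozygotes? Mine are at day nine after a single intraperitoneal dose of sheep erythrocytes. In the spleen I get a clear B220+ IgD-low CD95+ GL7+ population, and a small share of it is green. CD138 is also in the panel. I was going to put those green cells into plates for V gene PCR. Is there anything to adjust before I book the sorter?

Yes, open up the GL7 gate and let GFP intensity decide which extra cells to take. GL7 apparently drops as germinal center cells turn up Blimp-1, so your plan leaves out a more differentiated, mutated population.

Put all B220+ IgD-low CD95+ cells on a GL7 versus GFP plot. Wild-type germinal center cells give you the GFP cutoff, and CD138 helps mark where bright begins. Then sort as follows:

- Keep GL7+ cells that are either GFP-dim or GFP-bright.
- Keep GL7-low or negative cells only if they are GFP-bright.
- Skip GL7-negative GFP-dim cells, which are mostly germline.

Ordinary B220-intermediate CD138+ plasma cells are bright too, but mostly unmutated this early, so leave them out. Don't dump everything CD138+, though, because late germinal center cells express it. Record index data for B220, CD95 and CD138 to tidy that border afterward.

This scheme hasn't been tested widely, least of all the GL7-negative dim fraction. Sequence a handful from each region, rejects included, and confirm that most cells in your kept fractions exceed follicular B cell background.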